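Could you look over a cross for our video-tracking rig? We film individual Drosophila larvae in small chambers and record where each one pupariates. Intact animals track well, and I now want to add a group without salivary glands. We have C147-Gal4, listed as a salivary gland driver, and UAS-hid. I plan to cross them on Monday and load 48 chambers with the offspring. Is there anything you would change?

Change the driver before Monday. C147-Gal4, like AB1, T155 and 34B, leaves no surviving larvae with UAS-hid, probably because it also acts in vital tissues. Cross UAS-hid to GawB-derived hsp70-Gal4 and give no heat shock. This line is constitutively active in larval salivary glands, so it removes them while permitting pupariation. Rear at 25°C and check that your lamps leave the chambers below 30°C, since heat can induce Gal4 everywhere. Supply each chamber with fresh yeast paste and keep it moist. Include UAS-nuclear-GFP to verify gland loss against reporter-only controls.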